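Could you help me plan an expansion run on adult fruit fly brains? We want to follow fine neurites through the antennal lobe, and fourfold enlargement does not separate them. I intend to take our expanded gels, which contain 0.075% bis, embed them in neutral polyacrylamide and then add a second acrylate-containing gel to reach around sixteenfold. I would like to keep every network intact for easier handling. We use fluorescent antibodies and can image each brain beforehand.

Add a quench before each new casting: immerse the gel in pure water with 0.2% ammonium persulfate and 0.2% TEMED, and keep it gently moving at 37 °C for 2.5 hours. Leave out all monomer. The radicals consume vinyl groups left where bis reacted at just one end. Under your current plan, those groups would remain on the network and could graft each gel to its successor, probably limiting or distorting expansion.

After every quench, give the sample half an hour in water at 37 °C and half an hour in water at room temperature, so that carried-over initiator cannot gel your next mixture.

Your order of work is to quench and wash, label, re-expand, and cast the neutral gel. Then quench and wash again, since that gel has reactive groups of its own, and check your fluorescence. Finally, infiltrate the last gel, polymerize it and swell it in water.

Evidence for this step on its own is limited, so run some unquenched brains alongside and compare registration errors and neurite continuity. Track landmarks throughout. If final swelling disappoints, examine the quench and your sodium acrylate before lowering bis, which can make the gels fragile.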